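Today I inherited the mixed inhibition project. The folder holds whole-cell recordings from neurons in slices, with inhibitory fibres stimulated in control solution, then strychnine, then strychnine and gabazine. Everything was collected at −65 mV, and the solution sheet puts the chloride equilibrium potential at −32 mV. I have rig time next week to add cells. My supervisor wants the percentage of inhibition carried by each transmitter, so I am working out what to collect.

These traces arise when transmitter opens channels and a driving force pushes ions through them. What I see is g_GABA(V − E_GABA) + g_gly(V − E_gly). Strychnine removes the second term, but the surviving percentage is a conductance share only if the two reversals agree.

I am tempted to assume so, since both channels pass chloride. Yet they can sit 10–15 mV apart in a dialysed cell, and up to some 30 mV more negative than predicted. That could put one just beside −65 mV and shrink its apparent share severalfold. Dendritic clamp, local chloride and bicarbonate are possible reasons. The cause is unsettled and labs disagree about the effect, so I need to look for myself, cell by cell.

That means two full current-voltage curves per neuron, compared by slope.

- I will patch with caesium and QX-314 and shuffle 800 ms steps between −105 and +15 mV, at 10 mV spacing. The stimulus goes at 600 ms, with four passes and 10 seconds between trials.
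- I will rerun everything under strychnine, then make sure added gabazine eliminates the response.
- To remove leftover voltage-gated current, I will mask about 100 ms of response, fit a cubic to the neighbouring baseline and subtract it. My measurement is the 4–20 ms poststimulus mean.
- My voltage axis must be command − junction potential − total current × uncompensated series resistance.
- After fitting splines, I can subtract strychnine from control at matching corrected voltages to recover glycine.
- I will note both zero crossings, take both slopes at −60 mV, and compute g_GABA/(g_GABA + g_gly).

The current fraction at my most positive step should roughly agree. If the crossings coincide, current ratios were adequate after all. Otherwise the old files give only current fractions at −65 mV. My summary must specify stimulus and window, and admit that somatic recording can underestimate remote synapses.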